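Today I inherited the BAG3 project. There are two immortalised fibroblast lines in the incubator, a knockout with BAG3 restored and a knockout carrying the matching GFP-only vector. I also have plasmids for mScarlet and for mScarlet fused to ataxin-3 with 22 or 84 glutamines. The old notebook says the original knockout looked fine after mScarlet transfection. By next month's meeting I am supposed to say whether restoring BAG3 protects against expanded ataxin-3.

My first instinct is to divide Q84 viability by Q22 or mScarlet viability. But that assumes those proteins cost both lines the same, and I am studying cells that may be bad at handling surplus protein. If the controls kill only the knockout, its denominator shrinks, its ratio rises towards one, and I underestimate both the defect and the rescue.

Does the old notebook settle this? No, because it describes the cells before transduction. A knockout that copes with a fluorescent protein can stop coping once it carries a GFP vector. Support for that is narrow, and I can't say whether GFP or transduction itself is responsible, so I need to test the very cells I will use.

Each line therefore gets four treatments: reagent with no DNA, mScarlet, Q22 and Q84. I'll thaw the wild type and the original knockout as well, to expose any vector effect.

I'll measure dye exclusion on the cytometer, making sure to have a 48-hour sample. Transfected wells get a red-positive gate. The no-DNA wells can only take the other gates, so I'll also analyse everything without the red gate and see whether the story holds.

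The calculation that matters most is viable fraction with construct divided by viable fraction with reagent alone, within each line, for all three plasmids. I'll look at the raw no-DNA fractions too, in case the reagent hits one line harder.

If mScarlet comes out close to one in all lines, I can divide by it, which has the merit of comparing transfected cells with transfected cells. If it doesn't, reagent alone stays underneath and the controls go on the same slide. Writing Q84/reagent as (Q84/mScarlet) × (mScarlet/reagent) will show which part BAG3 changes.

Control toxicity that vanishes with BAG3 would suggest protection from expression stress generally. I'll only blame the expansion if Q84 does worse than Q22.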